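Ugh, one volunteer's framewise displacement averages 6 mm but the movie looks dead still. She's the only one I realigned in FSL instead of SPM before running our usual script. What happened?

Your script is almost certainly reading her motion columns in the wrong order. SPM's rp file has three translations in millimetres followed by three rotations in radians, whereas FSL's MCFLIRT .par file puts the rotations first. The script therefore treats her translations as radians and multiplies them by the head radius, usually 50 mm. That would turn an ordinary 0.12 mm or so into your 6 mm.

Open the .par file to check: the first three columns should be tiny, typically thousandths, and the last three noticeably larger. Reorder them as 4, 5, 6, 1, 2, 3 and rerun. You can cross-check with fsl_motion_outliers using the --fd option on her raw data. If the value is still huge, check that the script isn't also mishandling radians and degrees, and that the movie you watched was the one from before realignment.

The cleanest fix is to realign her raw data in SPM so she matches everyone else. Either way, regenerate any censoring mask or exclusion decision based on the bad values.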